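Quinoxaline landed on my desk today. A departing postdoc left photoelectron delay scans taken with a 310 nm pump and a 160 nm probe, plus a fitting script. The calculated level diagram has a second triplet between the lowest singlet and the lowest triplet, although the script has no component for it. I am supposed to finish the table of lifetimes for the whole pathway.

Can I just enter T2 as too short-lived to observe? Only if I know we could have seen it. A state that lingers but hardly ionizes would be absent too.

What I need is the cation each state prefers to make. I will calculate the dominant configurations, doing the triplets separately, and delete the excited electron from each. The hole stays put, so a deeper hole means a higher cation. Any triplet without a low-lying singlet twin gets extra attention, because our singlet signals cannot vouch for it.

Our photon supplies about 7.75 eV. From that I subtract the gap between each state and its own cation, both at that neutral state's geometry. If little or nothing remains, rescanning with finer delays is pointless. I would request extreme-ultraviolet time and look at high binding energies, meanwhile running transient absorption in hexane at 310 nm excitation. Those solution numbers would get their own column.

Until tested, invisibility is just my hypothesis. If there is ample energy everywhere, fast decay or overlap becomes the better bet.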